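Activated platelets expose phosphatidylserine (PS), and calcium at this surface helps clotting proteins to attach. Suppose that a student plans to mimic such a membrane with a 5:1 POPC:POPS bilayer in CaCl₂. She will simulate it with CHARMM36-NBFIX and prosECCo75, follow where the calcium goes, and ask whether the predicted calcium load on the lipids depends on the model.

The load should be obtained from direct contacts. The warning against relying on density profiles comes from pure POPC, where these two models yield similar calcium curves although NBFIX binds far fewer ions.

For a PS mixture, the crucial choice is which oxygens to include. Calcium contacts the serine headgroup in both models and can favour its carboxylate under NBFIX. A selection limited to phosphate and carbonyl oxygens therefore misses bound ions. Add the carboxylate oxygens, or simply select every lipid oxygen. Count each Ca²⁺ within 0.325 nm of the selection once per frame, verify that ions repeatedly bind and depart, and divide the average by the number of lipids. Plot this against the concentration remaining in distant water.

The weaker, briefer binding of NBFIX on pure POPC must not be assumed here. In 5:1 POPC:POPS the two affinities are similar, and on curved pure POPS, NBFIX binds more strongly. The student should expect comparable loads in her mixture and quantify them with the carboxylates included.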